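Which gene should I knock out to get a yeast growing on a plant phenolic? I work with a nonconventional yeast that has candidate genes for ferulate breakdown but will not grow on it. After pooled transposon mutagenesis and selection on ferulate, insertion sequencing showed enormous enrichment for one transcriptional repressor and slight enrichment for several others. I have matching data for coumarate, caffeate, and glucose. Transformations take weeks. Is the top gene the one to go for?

Make a double knockout and both corresponding singles in the same round. Pair your leader with a weaker repressor that scores strongly on related phenolics but not glucose. Check nearby catabolic genes and homologs' targets for complementary pathway steps.

Against a background that cannot divide, even marginal growth produces spectacular enrichment. Your leader may therefore open only part of the pathway, while the partner's deletion does nothing until combined with it. The support for this comes from one bacterial pair, so compare replicated growth curves with your parent, and keep a single if it matches the double.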